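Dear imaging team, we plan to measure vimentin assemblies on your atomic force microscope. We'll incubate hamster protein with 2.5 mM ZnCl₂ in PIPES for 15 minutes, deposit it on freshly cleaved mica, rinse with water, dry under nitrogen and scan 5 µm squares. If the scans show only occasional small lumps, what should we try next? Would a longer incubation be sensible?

Dear colleagues,

Before changing the reaction, consider that your protocol divides it into a part that is measured and a part that goes down the sink. Such divisions are seldom impartial, because different forms of a substance attach to different things. When serum is cleared of protein for chemical analysis, for example, protein-bound metabolites probably leave with the precipitate and so read low.

Here, the rinse could leave small particles on the mica and carry off the main product. You would then spend time optimising a reaction that already works.

We can only suspect this for mica, but there is a close precedent. Zinc assembles vimentin into bundles visible under a light microscope, although fixed negative-stain TEM finds just a little irregular material, probably because the bundles are not retained on the grid.

Please book the optical microscope next. Combine 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl₂ on a slide, cover it, and keep it wet for 15 minutes. Without rinsing, we'll survey wide fields by differential interference contrast. Bring a zinc-only blank and a sample with one fifth FITC-labelled vimentin for fluorescence. Long, protein-containing fibres would show that the scans were missing the product. For single filaments assembled in NaCl, we still recommend TEM.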